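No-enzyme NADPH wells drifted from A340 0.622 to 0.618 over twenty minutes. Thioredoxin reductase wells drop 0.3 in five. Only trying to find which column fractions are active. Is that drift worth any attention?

No, that drift is negligible. It comes to 0.0002 absorbance units per minute against 0.06 with enzyme, or about 0.3% of your signal, and is normal for slow NADPH oxidation or slight instrument drift.

Carry on screening, keeping a no-enzyme well on each plate, and pool the fractions that clearly stand above it. If you want to rank the hottest fractions, compare the first minute or so, or dilute them, since a drop of 0.3 has already used about half your NADPH.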